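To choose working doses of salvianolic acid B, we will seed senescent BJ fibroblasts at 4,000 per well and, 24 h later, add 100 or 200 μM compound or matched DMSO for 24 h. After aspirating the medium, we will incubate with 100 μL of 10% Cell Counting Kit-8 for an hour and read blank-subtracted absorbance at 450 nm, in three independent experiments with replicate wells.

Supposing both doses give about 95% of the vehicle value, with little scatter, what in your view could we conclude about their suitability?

Your readout measures reduction of WST-8, normally driven by cellular NAD(P)H, so it is worth asking whether dying cultures could still give 95%. Salvianolic acid B is a polyphenol that can reduce the dye directly, which would matter if you added the reagent to the treatment medium. Aspirating first leaves roughly a few percent of it, after a day in which some will have oxidised. That residue might add a little colour, but it is unlikely to replace the signal from substantial cell loss. A cell-free well treated and aspirated identically would show its size.

The compound could also raise reducing activity per cell and conceal some death. However, that increase would have to cancel the loss almost exactly at both doses. A flat, tight response across a twofold range is much more simply explained by little toxicity, and because senescent cells barely divide, changes in proliferation won't complicate it.

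You could reasonably conclude that both 100 and 200 μM are tolerated by senescent BJ fibroblasts for 24 hours, with no appreciable loss of metabolic viability, and use both as working doses. That conclusion covers these cells and this exposure time, and your subsequent experiments will establish whether either dose is effective.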